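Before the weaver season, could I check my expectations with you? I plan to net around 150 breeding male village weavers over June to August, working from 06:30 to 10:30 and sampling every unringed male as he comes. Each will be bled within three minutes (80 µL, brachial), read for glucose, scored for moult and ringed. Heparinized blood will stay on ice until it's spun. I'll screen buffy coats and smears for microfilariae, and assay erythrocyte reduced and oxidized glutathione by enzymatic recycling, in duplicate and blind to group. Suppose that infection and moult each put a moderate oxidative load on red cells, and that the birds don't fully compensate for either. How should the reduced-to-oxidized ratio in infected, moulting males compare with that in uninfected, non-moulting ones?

I start from the chemistry: an uncompensated oxidative load converts reduced glutathione to its disulfide, so both stresses push the ratio the same way.

What else could differ between the groups? I think first of oxidation after bleeding. If the true ratio were 100, oxidizing just 2% of the reduced pool would roughly halve it. That error wouldn't cancel neatly, but with similar handling it would compress the difference and preserve its direction. Intact cells on ice are fairly stable, so I'd mainly take care to mask thiols promptly in the disulfide aliquot at lysis.

I also wonder about timing. Moulting males will probably come later in the season, and microfilarial detection can vary with the hour. A four-hour morning window limits the latter, and missed infections would mostly blur the contrast. Season or storage would have to outweigh two real loads to reverse it, which seems unlikely with promptly stabilized extracts, and capture date can go in the model.

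I'd therefore expect infected, moulting males to have a lower reduced-to-oxidized ratio than uninfected, non-moulting males, probably the lowest of the four groups, with singly burdened birds in between. The effects needn't be more than additive.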